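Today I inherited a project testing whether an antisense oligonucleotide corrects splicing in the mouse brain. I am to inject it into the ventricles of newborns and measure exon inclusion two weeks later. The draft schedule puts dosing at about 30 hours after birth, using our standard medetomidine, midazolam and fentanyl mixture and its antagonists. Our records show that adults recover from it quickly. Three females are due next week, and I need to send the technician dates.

Mice under roughly 48 hours old can wake from this regimen yet die 12-24 hours later. Changing the cargo to an oligonucleotide leaves that danger intact, so dosing at 30 hours could cost me every pup. I will use the 48-72 hour window, aiming for 54-60 hours after the last possible birth time. Evidence for the exact boundary is thin, so I will first watch a few treated pups alongside untreated siblings for at least 24 hours, including overnight. If earlier dosing is essential, I need approval for a different anaesthetic.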